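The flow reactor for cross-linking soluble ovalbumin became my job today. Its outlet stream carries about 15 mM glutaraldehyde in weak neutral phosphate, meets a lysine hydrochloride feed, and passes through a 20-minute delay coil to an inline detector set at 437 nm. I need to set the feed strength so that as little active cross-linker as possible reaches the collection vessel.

I must compare doses at the coil's actual residence time. A richer feed also carries more salt, which can slow the reaction, so 200 mM could lose to 20 mM. With protein omitted and flow and pH fixed, I'll run 20, 50, 100, 150 and 200 mM after mixing, plus 50 mM with 150 mM NaCl to test salt's role. I'll rank outlet absorbances as fractions of the high doses' common 24-hour value, read in the same cell. Around 50 mM may win, but color is indirect, so I'll verify with an aldehyde assay.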